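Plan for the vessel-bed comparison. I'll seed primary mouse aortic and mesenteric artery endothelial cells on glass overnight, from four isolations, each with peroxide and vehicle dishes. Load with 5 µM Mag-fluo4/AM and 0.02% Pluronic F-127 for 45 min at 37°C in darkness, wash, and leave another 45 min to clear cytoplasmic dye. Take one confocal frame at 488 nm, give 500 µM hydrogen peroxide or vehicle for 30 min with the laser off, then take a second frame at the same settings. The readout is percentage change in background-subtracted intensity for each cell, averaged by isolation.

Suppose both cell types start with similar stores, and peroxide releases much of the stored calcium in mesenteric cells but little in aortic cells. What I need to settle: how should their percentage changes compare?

Mag-fluo4 retained in the endoplasmic reticulum dims as stored calcium falls, and expressing each cell against its own first frame cancels differences in dye loading and cell thickness.

Fading could mimic release, but two exposures should bleach a few percent at most, and the dark interval causes none. Dye leakage may differ between vessel beds and so need not cancel between them, but each has its own vehicle dishes to measure it. Peroxide-specific dye loss would escape that control, although it would have to be both large and concentrated in aortic cells to erase the contrast, and nothing here suggests that.

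The other concern is that fluorescence does not scale directly with calcium. Partial saturation, magnesium binding and residual cytoplasmic dye can all compress the fall, and their contributions may differ somewhat between cell types. However, starting stores are similar, the clearing step reduces cytoplasmic dye, and this low-affinity indicator responds weakly to cytosolic calcium while still reporting substantial store depletion. These effects should alter the size of the difference without reversing it.

Mesenteric cells should therefore show a clearly larger percentage decrease, while aortic cells should remain close to their vehicle value. Each should be compared after correction for its own vehicle change, without equating percentage fluorescence lost with percentage calcium released.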